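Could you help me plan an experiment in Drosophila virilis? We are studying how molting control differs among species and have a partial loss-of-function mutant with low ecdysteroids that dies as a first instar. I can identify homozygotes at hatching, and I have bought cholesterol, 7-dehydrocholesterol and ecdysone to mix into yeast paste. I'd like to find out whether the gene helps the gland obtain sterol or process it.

The usual first move is testing whether cholesterol increases molting. Unfortunately, either sterol can nudge most larvae into L2 with a generally sluggish pathway. Score the most advanced stage just before wild-type virilis pupariate, then express each sterol's L3 increase over vehicle as a fraction of ecdysone's. Suspect delivery only if cholesterol approaches one and development finishes. Otherwise, obtain 5β-ketodiol and 5β-ketotriol to distinguish an abrupt rise, marking the last restricted conversion, from an incremental one, suggesting widespread reduction. I'm extrapolating from sparse melanogaster evidence, so confirm that ecdysone reliably yields L3s.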